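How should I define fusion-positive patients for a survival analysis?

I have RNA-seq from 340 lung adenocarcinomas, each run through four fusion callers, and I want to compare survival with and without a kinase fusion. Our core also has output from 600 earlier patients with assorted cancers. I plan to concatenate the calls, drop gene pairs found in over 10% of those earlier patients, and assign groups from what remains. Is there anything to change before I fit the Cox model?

**Best answer:** Change the counting. After concatenation, one caller's false positives can make a real kinase fusion look common, sending its carriers into your negative group.

Keep caller identities in both cohorts. First require agreement, starting at two callers and tuning on confirmed positives. Then calculate the fraction of earlier patients with that agreement within one sample, and apply a cutoff comfortably above your commonest driver's prevalence there. Where only one caller reports a pair frequently, discount its vote and review the others. This counting is little tested, so check that confirmed carriers survive before fitting.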